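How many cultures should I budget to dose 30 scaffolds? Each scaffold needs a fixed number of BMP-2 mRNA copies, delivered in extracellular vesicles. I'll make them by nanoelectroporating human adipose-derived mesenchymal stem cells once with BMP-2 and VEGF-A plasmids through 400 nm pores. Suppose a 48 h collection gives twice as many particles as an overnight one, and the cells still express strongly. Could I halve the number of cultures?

No, because doubling the particles that way will not double the mRNA. With this setup, vesicle mRNA reaches its maximum roughly 8 h after the pulse and then declines steeply, even though the cells remain rich in transcript past the first day. Particle output crests later, near 12 h. The extra collection time mostly buys poorly loaded vesicles, so halving the cultures would leave your scaffolds short.

Base the budget on medium collected from immediately after poration until 16 h, which spans both peaks. Use α-MEM with 2% exosome-depleted FBS at 37 °C, clarify at 2000×g for 30 min, and purify at 4 °C by tangential flow filtration and size exclusion.

From your first batch, measure BMP-2 copies by RT-qPCR on DNase-treated vesicle RNA, with a standard curve and a control lacking reverse transcriptase to expose plasmid carryover. Then calculate:

Cultures needed = 30 × copies per scaffold ÷ purified copies per culture.

Round up, prepare that many cultures, and harvest every one at 16 h.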